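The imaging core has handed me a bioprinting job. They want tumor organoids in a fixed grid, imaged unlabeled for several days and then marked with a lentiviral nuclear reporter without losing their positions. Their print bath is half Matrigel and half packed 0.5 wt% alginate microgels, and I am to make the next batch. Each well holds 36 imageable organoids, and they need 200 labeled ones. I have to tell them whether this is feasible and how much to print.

My first instinct is to say no, since set Matrigel nearly abolishes transduction and conventional alginate has a tight mesh. But neither fact predicts this bath. The composite largely removes the barrier, and something approaching nine in ten organoids should label in place. Reasoning from the ingredients would put me more than tenfold too low. Larger pores or weak protein binding in dilute alginate might explain it, though neither is established.

1. I will prepare 0.5 wt% alginate with 0.1 wt% calcium carbonate, add acetic acid dropwise at 1:500, and stir overnight at 1,000 rpm.
2. I will blend for one minute, strain through 100 µm and pellet at 20,000g for 20 minutes. After neutralizing and equilibrating through two overnight medium exchanges, I will pellet again.
3. I will mix the slurry 1:1 with Matrigel at 4 °C, print at one shallow depth because deep organoids grow poorly, and set at 37 °C for 5–10 minutes. Extra alginate would alter the mechanics and could change organoid shape.
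4. After the baseline imaging, I will add vector to the medium. The evidence covers one organoid type and one reporter, so spare grids come first, with several doses and exposure times and with pure Matrigel, suspension-transduced and vector-free controls.
5. A few days later, I will score positive organoids and labeled cells within each, noting depth. If suspension labeling works but the grids stay dark, I will check dose, depth and the microgel batch.
6. I will divide the target by the product of organoids per well and positive fraction. Provisionally, 200 / (36 × 0.8) rounds up to seven wells, to be revised with my pilot value.

I will tell the core that it looks feasible, but that labeling may be mosaic. Marking every nucleus would call for suspension transduction and selection before printing.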